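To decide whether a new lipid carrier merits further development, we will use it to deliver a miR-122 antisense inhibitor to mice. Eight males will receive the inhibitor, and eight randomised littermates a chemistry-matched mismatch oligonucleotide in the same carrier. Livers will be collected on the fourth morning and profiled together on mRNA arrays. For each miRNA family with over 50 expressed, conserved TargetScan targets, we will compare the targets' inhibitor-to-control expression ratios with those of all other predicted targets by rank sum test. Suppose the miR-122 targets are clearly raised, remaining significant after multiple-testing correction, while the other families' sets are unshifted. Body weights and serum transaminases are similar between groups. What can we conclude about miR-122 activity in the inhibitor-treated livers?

miR-122 normally lowers the abundance of its target mRNAs in hepatocytes, so inhibiting it should raise those transcripts as a group. That is the supposed result, and the fourth morning allows enough time for it to develop. The question is whether something else could produce the same selective rise.

The carrier or the oligonucleotide chemistry could alter liver expression, but the controls receive both. Randomised littermates and joint profiling make background and batch poor explanations. Similar weights and transaminases argue against substantial injury, and subtler stress would have little reason to single out transcripts with miR-122 sites.

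Predicted targets tend to have long, conserved untranslated regions, which can bias a comparison against all genes. Here the reference is other predicted targets, which largely share those features, and the other families are unshifted. False predictions would mostly dilute the signal. Correlation among genes can make a rank sum probability look too impressive, but a clear shift in the expected direction, confined to the very family being inhibited, is hard to attribute to that.

The test is relative, so I should consider whether the reference fell instead. That would require targets of many unrelated families to fall together while miR-122 targets were spared, which is far less plausible than the intended effect. General saturation of the silencing machinery would also affect many families, and the matched control carries a similar oligonucleotide load. Inhibitor binding to miR-122 after tissue lysis can mislead direct miRNA assays, but it could not raise target mRNAs in an extract.

I conclude that miR-122 repressive activity is reduced in the inhibitor-treated livers relative to the mismatch controls, with no detectable change for the other families tested. I am confident of this reading and see no need for another control before accepting it. It indicates that functional inhibitor reached hepatocytes and supports continued work on the formulation, although it does not measure the fraction of miR-122 inhibited or show how much the carrier improves on uptake of the oligonucleotide alone.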